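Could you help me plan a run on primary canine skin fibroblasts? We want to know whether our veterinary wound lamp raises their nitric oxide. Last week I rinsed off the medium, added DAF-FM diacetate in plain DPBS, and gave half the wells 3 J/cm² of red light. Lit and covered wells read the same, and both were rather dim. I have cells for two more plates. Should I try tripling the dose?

The buffer's fuel can decide whether red light raises this signal, lowers it or does nothing, and plain DPBS supplies none. Keep your dose. Run 8 mM sodium pyruvate beside plain DPBS, each with foil-covered shams on the same plate. For each buffer, report raw fluorescence and 100 × (exposed − sham)/sham. Tentatively expect brighter wells and a rise near 15% with pyruvate. Don't substitute another fuel untested, since succinate can reverse the response. These expectations rest on one retinal cell line, so let this plate decide for your fibroblasts.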